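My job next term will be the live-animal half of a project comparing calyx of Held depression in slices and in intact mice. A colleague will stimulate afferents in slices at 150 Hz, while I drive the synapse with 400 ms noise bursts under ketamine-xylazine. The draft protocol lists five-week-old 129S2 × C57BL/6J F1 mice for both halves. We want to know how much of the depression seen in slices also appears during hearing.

I need to think about what each baseline means. A slice synapse usually starts from rest, whereas mine will be firing before any sound arrives. In these hybrids that firing is near 60 Hz, about double the C57BL/6J rate, and noise produces very little depression. Following the draft, I could conclude that living calyces hardly depress, when quiet C57BL/6J cells lose around 40%.

So I'll ask for young C57BL/6J mice in both halves and confirm their hearing with brainstem responses. For each neuron I'll log the spontaneous rate, then measure the steepest slope of every EPSP. The mean slope in the burst's last 50 ms, divided by the mean before sound, gives me relative strength. About half the cells should fall under 20 Hz, so I'll double my recording target.

Fast cells may be depressed already, but they could instead be intrinsically resistant, so I won't describe the quiet ones as representing every calyx. Our figure will show three groups side by side: slices, living cells below 20 Hz, and living cells above it.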